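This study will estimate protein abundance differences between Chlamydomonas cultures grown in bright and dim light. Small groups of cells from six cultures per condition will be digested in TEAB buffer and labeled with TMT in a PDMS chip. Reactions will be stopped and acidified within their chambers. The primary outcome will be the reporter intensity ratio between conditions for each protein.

Ratios taken at face value could mistake displaced sample for a light response, because standard hydroxylamine quenching followed by formic acid can generate bubbles and darken PDMS channels.

We will therefore retain TEAB but quench with one third of a reaction volume of 200 mM Tris, pH 8. After an hour of shaking, we will double the volume with 10% formic acid.

Since any resulting peptide losses remain unquantified, we will apply no numerical correction. We will compare chamber photographs from before and after acidification and flag affected samples before calculating ratios.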